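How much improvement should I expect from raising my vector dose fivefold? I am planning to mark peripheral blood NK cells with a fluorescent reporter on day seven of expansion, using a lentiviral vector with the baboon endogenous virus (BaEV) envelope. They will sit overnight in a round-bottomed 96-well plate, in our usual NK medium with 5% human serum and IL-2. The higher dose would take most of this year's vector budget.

You would be paying for more particles without changing the conditions under which each one meets a cell. When most meetings come to nothing, improving those conditions can be worth more than increasing the supply. The thickness of the liquid is one condition that hardly anyone chooses deliberately.

NK cells have plenty of receptors for your envelope, but your medium will be around 0.8 centipoise (cP), which happens to be far too thin for the best transduction. Expect something like a doubling for five times the cost. It would be easy to take that as the limit of what these cells can accept.

Keep the lower dose and bring the mixture to 3 cP with methylcellulose instead. Below saturation, this gives roughly five to eight times the reporter transduction, with no detectable loss of viability or expansion. Longer contact with receptors is a possible explanation. The gain declines in thicker mixtures, so measure the viscosity.

Dilute a 3% stock of roughly 56 kDa methylcellulose to 0.1–0.8%, and time the dilutions through a capillary viscometer at 37°C. Viscosity in cP is about 0.69 × sample time / water time. Interpolate log viscosity against concentration to find 3 cP, and use that final concentration for 100,000 cells in 200 µL with 100 U/mL IL-2. Commercial enhancers bring no further gain. Wash after 24 hours and read about nine days later.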